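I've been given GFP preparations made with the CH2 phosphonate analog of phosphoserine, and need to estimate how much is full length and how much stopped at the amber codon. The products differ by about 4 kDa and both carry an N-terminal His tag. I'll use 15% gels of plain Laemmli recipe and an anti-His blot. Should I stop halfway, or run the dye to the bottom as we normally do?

I'm putting a modified protein through a routine set up without it in mind, and such a protein can migrate in surprising ways. With this analog, Phos-tag gels can give a very high band that spreads on long runs. If that happened here, I'd undercount full-length protein.

But that behaviour belongs to gels containing Phos-tag, and mine have none. On ordinary SDS-PAGE, the analog and unmodified full-length forms should merge, which is just what I want when sorting by length. Stopping halfway would only crowd two products of similar size. I'll run the dye to the bottom, blot as usual, and report the full-length band as a fraction of both bands together.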